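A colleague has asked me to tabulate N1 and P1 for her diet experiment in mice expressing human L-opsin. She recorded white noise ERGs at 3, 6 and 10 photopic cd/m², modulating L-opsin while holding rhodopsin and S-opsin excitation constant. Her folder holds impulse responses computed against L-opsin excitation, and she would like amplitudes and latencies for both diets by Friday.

The modulated pigment here is L-opsin. At these luminances, driving rhodopsin alone can yield an inverted cone-like trace whose trough gets mistaken for a rod N1. Her rhodopsin was silenced, so these are directly driven cone responses and I can pick peaks normally at every level. I'll measure N1 from the baseline over the first 6 ms, P1 from N1, and both latencies from zero lag. Findings on these waveforms differ between labs, so I'll check the markers against her traces as I fill in the table.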